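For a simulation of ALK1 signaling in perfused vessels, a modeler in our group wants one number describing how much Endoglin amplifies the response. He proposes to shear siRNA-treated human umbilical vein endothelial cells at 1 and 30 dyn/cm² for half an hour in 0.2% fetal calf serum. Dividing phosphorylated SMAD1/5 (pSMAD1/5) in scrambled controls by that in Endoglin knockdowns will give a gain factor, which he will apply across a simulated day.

The proposed factor will exceed one, but it won't transfer to the conditions being simulated. With 20% serum, the two groups show no measurable separation at half an hour. After 24 hours, the knockdowns have considerably more pSMAD1/5, putting his factor below one. A constant gain cannot represent that reversal.

The essential revision is to measure both groups at 30 minutes and 24 hours in full medium, made with 20% serum and 50 µg/mL endothelial cell growth supplement. He should allow a 2.5-hour ramp before prolonged flow at 30 dyn/cm². He also needs 24-hour static cultures for each siRNA, because the roles of flow adaptation and longer depletion remain unresolved. The late term should depend on flow only if shear enlarges the rise.

An early factor near one would still leave room for a small contribution, or for leftover Endoglin doing the job. Applying any of these values to real vessels with pulsatile flow is an assumption he should state. He should replace the single gain with separate early and late estimates from full medium.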